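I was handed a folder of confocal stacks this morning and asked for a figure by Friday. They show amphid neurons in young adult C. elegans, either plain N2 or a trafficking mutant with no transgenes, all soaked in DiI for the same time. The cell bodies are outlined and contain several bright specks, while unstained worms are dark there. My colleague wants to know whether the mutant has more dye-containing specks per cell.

Specks in worm neuronal cell bodies make me ask what is glowing. If it were an mNeonGreen fusion, I would hold off, because that protein can clump into largely immobile foci without any partner, even though it is monomeric in a tube. A single-copy line would only weaken the clumps, and tagging the other end might keep them. I would need the tag expressed alone under matching conditions, plus the fusion remade with monomeric EYFP, which stays diffuse.

But neither strain carries a transgene. The light comes from DiI, a small lipophilic dye, so there is no fluorescent protein to clump and nothing for those extra strains to test. The unstained worms already cover autofluorescence.

I'll do the ordinary count. I'll mask the genotypes, check for saturation, choose the same identified neuron in each animal, and use one detection rule throughout. I'll also record whole-cell brightness in case the mutant takes up a different amount of dye. The figure will show one point per worm, labelled as DiI-positive specks per cell body.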